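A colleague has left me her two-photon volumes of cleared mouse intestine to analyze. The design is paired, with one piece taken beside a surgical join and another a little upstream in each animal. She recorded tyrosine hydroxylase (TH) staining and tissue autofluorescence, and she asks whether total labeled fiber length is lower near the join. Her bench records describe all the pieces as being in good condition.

What else would shorten the traced network? Freeing the gut could have stripped off muscle and myenteric plexus without her noticing, and individual slices would barely show it. Tracing must therefore wait until I've examined coded 3D surface models from all angles for patches of uncovered submucosa. I'll trace only where both plexuses, myenteric and submucosal, remain whole, and report length per retained volume. Bright mesenteric bundles hugging the wall would add unrelated signal, so I'll identify them by their course and clip them with TH showing. An autofluorescence outline could leave them in.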